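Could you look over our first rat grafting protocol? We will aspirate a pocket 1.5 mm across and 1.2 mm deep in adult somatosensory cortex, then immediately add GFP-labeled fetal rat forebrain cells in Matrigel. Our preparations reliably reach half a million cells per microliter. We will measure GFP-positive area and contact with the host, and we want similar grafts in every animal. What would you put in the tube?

Most people would reach for half Matrigel, to clear the 3-4 mg/mL recommended for a firm gel. I would begin with 4 µL Matrigel per 16 µL medium, roughly 2 mg/mL. With dense cells in small mouse cavities, that 1:4 mix sets and tends to fill evenly. Going up to 1:3 or 1:2 risks exactly the variable sizes and poor host contact you want to avoid.

Record your lot's protein concentration and resuspend the pellet in cold mix at your usual density. Rinse until the pocket stops bleeding. Deliver π × 0.75² × 1.2, or 2.1 µL, topping up as fluid is absorbed. Give it 10-30 minutes before sealing, even if it looks runny at ten.

The mouse evidence is slight and varies between labs, so rats need their own titration. Run 1:3, 1:4 and 1:5, and score area, consistency, gaps and cell distribution after two weeks. Compare vessels with the other hemisphere separately, since 1:5 may trade size for vascularity. If set grafts leave gaps, try more medium first.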